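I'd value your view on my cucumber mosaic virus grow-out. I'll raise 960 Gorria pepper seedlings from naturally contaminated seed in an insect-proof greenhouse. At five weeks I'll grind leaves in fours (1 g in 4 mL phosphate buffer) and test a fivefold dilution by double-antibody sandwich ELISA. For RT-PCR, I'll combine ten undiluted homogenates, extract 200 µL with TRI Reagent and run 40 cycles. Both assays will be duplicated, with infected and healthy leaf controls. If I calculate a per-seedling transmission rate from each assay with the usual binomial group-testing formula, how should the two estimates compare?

If the estimates came out wrong with clean controls, I'd first suspect a weakly infected seedling lost in its pool, since a strong positive leaf doesn't test that. One seedling's tissue is diluted roughly a hundredfold in the ELISA well, and it contributes roughly 1 mg to the RNA extraction. Systemic cucumber mosaic virus is normally readily detectable at both levels, and RT-PCR's sensitivity should easily cover its extra tenfold pooling. Unusually low titres would probably cost ELISA positives first. You can check this because the pools are nested, so each PCR-positive pool should contain an ELISA-positive group.

The other step that controls can't see is the arithmetic. You have 240 groups of four but only 24 pools of forty. At 1% transmission, expect about nine or ten positive ELISA groups and eight positive PCR pools, both returning about 1%. At 5%, about 21 PCR pools would be positive, which is still usable but imprecise. Only as transmission approaches 10% does it become likely that all 24 are positive, when the formula returns a meaningless 100%. That failure would be obvious, and you could retest smaller pools from saved homogenates.

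The two estimates should therefore agree within sampling error, with the RT-PCR estimate less precise, even though a much larger fraction of its pools will be positive. Use p = 1 − (1 − positive fraction)^(1/k), with k = 4 for ELISA and k = 40 for RT-PCR, counting duplicates as one result. If every PCR pool is positive, report only a lower bound for that assay.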